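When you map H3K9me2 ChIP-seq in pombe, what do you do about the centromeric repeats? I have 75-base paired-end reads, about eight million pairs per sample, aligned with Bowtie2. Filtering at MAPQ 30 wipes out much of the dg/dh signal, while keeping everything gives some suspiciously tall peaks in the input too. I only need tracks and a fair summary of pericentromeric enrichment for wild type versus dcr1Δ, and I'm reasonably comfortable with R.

Keep the multimappers, place each pair once, and normalise to matched input. The dg/dh copies are so similar that MAPQ 30 discards real signal. Tall input peaks are expected where the assembly has fewer copies than the genome, notably at rDNA and the incomplete centromeres, and that largely cancels in the ratio. Your depth is ample.

Bowtie2's default already picks randomly among equally good placements, so avoid -k and -a. I'd use --very-sensitive -X 1000 --no-mixed --no-discordant, then keep proper pairs with no MAPQ filter. Mark duplicates but retain them initially, because highly enriched repeats generate genuine ones, and check that removing them doesn't change the conclusion.

For tracks, use deepTools bamCoverage with 25 to 50 base bins, --extendReads and CPM normalisation, then bamCompare for log2 ChIP over input. Exclude mitochondrial DNA and the rDNA at both ends of chromosome III from the scaling, and show both genotypes on the same axis.

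For the summary, take the dg/dh intervals from the PomBase annotation matching your assembly and count fragments with Rsubread's featureCounts, setting isPairedEnd and countMultiMappingReads to TRUE. Merge overlapping intervals first. Sum across all copies, divide ChIP by input, then divide by the same ratio for a broad set of euchromatic regions. That background scaling matters because losing centromeric signal inflates everything else's share of the library. Plot each biological replicate as a point, and avoid claims about individual repeat copies, since random placement can't support them.

Expect dcr1Δ to reduce pericentromeric H3K9me2 without abolishing it, as RNAi-independent pathways retain some. The mating-type region should be largely preserved, whereas subtelomeres can gain signal and make poor normalisers.

As a cross-check, repeat the summary at MAPQ 30, which shows whether the uniquely mappable parts agree. If the two disagree, or you need an absolute change without a spike-in, run dg and dh ChIP-qPCR against act1 on leftover material.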